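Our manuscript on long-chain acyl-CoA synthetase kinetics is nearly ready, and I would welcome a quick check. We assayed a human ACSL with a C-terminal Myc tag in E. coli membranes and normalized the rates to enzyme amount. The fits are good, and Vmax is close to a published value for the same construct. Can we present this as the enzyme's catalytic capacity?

An ACSL can give excellent curves while a short C-terminal tag suppresses most of its activity. For human ACSL6, the loss can be about tenfold relative to N-terminal tagging. Your published match would share any such bias.

Move the tag to the N-terminus of the full-length protein and stop directly after the final native residue. Express old, new and untagged versions separately, then compare background-corrected rates per enzyme using one anti-ACSL antibody. Use untagged values if they disagree. Experience across labs is mixed, so run this check before claiming native capacity.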